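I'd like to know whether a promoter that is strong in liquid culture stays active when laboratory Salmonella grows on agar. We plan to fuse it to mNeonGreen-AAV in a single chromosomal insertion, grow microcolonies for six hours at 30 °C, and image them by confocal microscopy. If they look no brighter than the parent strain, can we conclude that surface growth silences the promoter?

Your inference assumes that the detector would work, on the strength of its record in another kind of construct. Such records make a new construct seem more like its predecessors than it is. People removing methyl marks from RNA meet this when guides aimed beside the mark, which suit other editors, fail with a pared-down enzyme. Its reach is shorter, possibly through weaker binding, so a negative result says little about the target.

AAV's record comes mainly from GFP on plasmids, which supply far more protein. From one copy, even a strong promoter can give no detectable signal with AAV, probably because proteases get there before the protein matures. You could therefore call an active promoter silent, so darkness alone would not support your conclusion.

Use ASV as your starting tag. It is classed as slow, but mNeonGreen is exceptionally sensitive and reaches a half-life of roughly an hour with it. Experience varies between labs, so check your own system by imaging ASV and untagged strains, built at the same locus, from both liquid and agar. Claim silencing only if the ASV strain is clearly visible in liquid, fades on agar, and follows a known shutoff.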